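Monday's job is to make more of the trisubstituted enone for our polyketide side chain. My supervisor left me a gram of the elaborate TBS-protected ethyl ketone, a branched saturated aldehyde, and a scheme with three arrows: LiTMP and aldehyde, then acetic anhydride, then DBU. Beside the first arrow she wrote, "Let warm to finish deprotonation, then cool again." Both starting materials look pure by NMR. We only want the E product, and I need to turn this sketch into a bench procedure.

"Let warm" needs a number. My instinct says E1cB elimination will give E whatever happens earlier, but enolization above −30 °C can mean about 3:1 E/Z at the end. Neither recooling nor more DBU is a dependable rescue. Perhaps warming changes the aldol diastereomer mixture, though that is unproven.

So I will put a thermocouple in the solution. I will drip 2 equivalents of LiTMP into the ketone (0.05 M in THF) at −78 °C, wait 30 minutes, and allow 20 minutes at −50 °C, no warmer. Back at −78 °C, I will add 1.5 equivalents of aldehyde, quench with bicarbonate after 2 hours, and chromatograph, combining the adducts.

Acetylation takes 4 equivalents of acetic anhydride and 5 of DMAP in THF at 0 °C for 30 minutes. Elimination takes 35 equivalents of DBU in THF overnight at room temperature. Each gets a pH 7 quench and purification. I expect around 60–65% overall.

My ketone may differ from the few precedents, so I will rehearse on a small scale, integrating the crude β-vinyl peaks (E downfield, near δ 6.6).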